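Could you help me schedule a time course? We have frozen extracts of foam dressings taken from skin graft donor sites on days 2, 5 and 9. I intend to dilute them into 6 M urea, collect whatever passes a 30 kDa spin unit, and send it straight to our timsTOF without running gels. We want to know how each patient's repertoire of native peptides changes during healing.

Settle the extraction buffer before committing the series. Urea alone leaves wound peptides unrecovered, and a timsTOF cannot identify material that never reached the filtrate. RapiGest or trifluoroacetic acid (TFA) improves the yield of identifications when added before the spin.

1. Choose one plentiful extract and prepare aliquots containing 280 µg of protein in 100 µL, since dressing extracts vary widely in concentration.
2. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. Set up three conditions: no additive, RapiGest at 0.05% final, and TFA at 0.1% final. This is the step that matters most.
3. Leave the tubes at room temperature for 30 minutes.
4. Rinse 30 kDa regenerated cellulose filters with buffer, load them, and spin at 10,000 g for 30 minutes. Wash with 100 µL of the matching buffer and combine wash and filtrate.
5. Run a gel for this pilot. Load about 22 µL of each filtrate beside 1 µL of unfiltered extract on a 10–20% Tricine gel and silver stain it. Extra bands with an additive mean that urea was limiting recovery.
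6. Add 5 µL of 10% formic acid to 80 µL of filtrate, desalt on StageTips, and acquire LC-MS/MS data without digestion.
7. Search with nonspecific cleavage, allow methionine oxidation and deamidation, and apply a 1% false discovery rate.
8. Use the buffer giving the most unique peptides for every time point. Protein totals can look alike even when peptide totals differ.
9. Split one preparation across two filters to check repeatability. Matching lanes may share little more than half their identifications, so replicate preparations and injections before saying a peptide has disappeared by day 9.

Support for this recipe is thin and concerns identifications from about 700 to 6,400 Da, with absolute recovery unknown. Your pilot will show the benefit on your instrument.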